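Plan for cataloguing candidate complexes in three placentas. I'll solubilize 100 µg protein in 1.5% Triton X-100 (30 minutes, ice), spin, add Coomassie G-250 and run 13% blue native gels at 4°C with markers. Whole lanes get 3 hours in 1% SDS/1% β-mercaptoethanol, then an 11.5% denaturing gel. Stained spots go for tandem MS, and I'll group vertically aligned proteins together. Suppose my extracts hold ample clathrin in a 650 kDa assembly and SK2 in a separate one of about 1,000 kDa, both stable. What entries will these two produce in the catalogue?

Vertical alignment implies association only if the first dimension separates assemblies by size. Chance comigration occurs in any blue native gel, but 650 and 1,000 kDa would normally be readily distinguished on a gradient beginning at 3–4% acrylamide. The question is whether that holds at a uniform 13%.

Such a gel has small pores and usefully resolves native species only up to roughly 200–300 kDa. Both assemblies lie far above that range, so both should stall at or just inside the top of the resolving gel, along with other large complexes and aggregates. The largest markers will collect there too. Because whole lanes are transferred, SDS and mercaptoethanol will release this material into a single column of the second gel. Clathrin heavy chain will appear near the top, at about 190 kDa, with SK2 below it, and MS will identify both correctly.

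The catalogue will therefore most likely contain one false entry grouping clathrin with SK2, probably with other large-complex proteins and without a meaningful native mass. All three placentas will reproduce it. Spots at the origin should be marked unresolved, and the extracts rerun on a roughly 3–12% gradient, where two separate entries should emerge. Any remaining association needs confirmation by co-immunoprecipitation or antibody shift.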